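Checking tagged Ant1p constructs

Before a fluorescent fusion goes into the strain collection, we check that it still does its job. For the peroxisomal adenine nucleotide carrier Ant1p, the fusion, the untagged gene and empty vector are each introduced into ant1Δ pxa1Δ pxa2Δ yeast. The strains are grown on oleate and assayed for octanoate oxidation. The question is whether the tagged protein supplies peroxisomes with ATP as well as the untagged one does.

The signal comes from octanoate that is activated with imported ATP and then broken down. Oleate growth can mask that signal when ATP enters through ABCD2 or ABCD3, apparently because oleoyl-CoA competes for the transporter. Here the carrier is Ant1p, which does not transport acyl-CoA, so routine oleate induction is appropriate.

1. Keep cells in selective 0.5% glucose medium for 24 hours or longer, then grow them overnight on oleate at 28°C to induce peroxisomes.
2. Wash and resuspend them in glucose-free 9 g/L NaCl at OD600 1 to equalize the input.
3. Dilute tenfold into saline with 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate. Hold at 28°C for an hour, sealed so that no label escapes.
4. Acidify with perchloric acid to end the reaction, and collect CO₂ in NaOH overnight.
5. Count both CO₂ and acid-soluble products, since each carries label, and divide their sum by time and cell number.
6. Accept fusions that match untagged Ant1p. Expect empty vector to retain about a tenth of wild-type activity, so a fusion at that level has failed to complement.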